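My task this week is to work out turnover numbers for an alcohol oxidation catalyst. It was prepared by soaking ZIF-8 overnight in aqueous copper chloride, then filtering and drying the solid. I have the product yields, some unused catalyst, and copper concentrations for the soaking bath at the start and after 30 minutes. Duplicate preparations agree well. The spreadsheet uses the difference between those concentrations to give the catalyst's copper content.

I need the copper that remained at harvest. ZIF-8 can release copper as it transforms, ending perhaps 20–25% below its half-hour uptake even when duplicates agree. Overstating copper would make my turnover numbers too low. The literature is inconsistent, so I should measure the loss myself. I will repeat the soak, sampling closely at first and continuing overnight until successive readings agree. I will also digest a weighed portion of unused catalyst, measure its copper, and divide moles of product by the moles of copper actually added to each reaction.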